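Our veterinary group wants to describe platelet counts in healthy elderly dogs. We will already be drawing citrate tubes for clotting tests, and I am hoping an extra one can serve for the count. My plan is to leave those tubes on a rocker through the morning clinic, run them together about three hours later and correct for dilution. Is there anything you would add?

Take the tubes off the rocker, and count from EDTA if possible. Human citrate blood loses about 30% of its count to clumping over three hours of rotation, which dilution correction cannot restore. The loss in dogs may differ. To keep citrate, count paired tubes from about ten dogs immediately, rock one, stand the other upright, and recount at three hours. Accept only handling that averages within about 4.5% of fresh, and shorten the wait if standing also fails. Until then, count each citrate tube immediately and multiply by 1.1.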